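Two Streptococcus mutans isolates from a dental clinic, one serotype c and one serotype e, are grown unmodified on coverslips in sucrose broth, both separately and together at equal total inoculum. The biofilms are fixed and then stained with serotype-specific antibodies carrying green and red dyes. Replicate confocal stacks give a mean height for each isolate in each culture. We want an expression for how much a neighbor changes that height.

Each height arises from whatever acted during growth: the isolate, its neighbor and any construct it carried. Constructs can matter because, on limited evidence, an mCherry construct can aggregate one S. mutans isolate and not another. Since matching growth and biomass cannot exclude this, reporter strains need building in both colors and imaging singly before pairing.

Here, color arrives after fixation, so the construct contribution is zero. The usual subtraction therefore holds:

Neighbor effect = height in mixture − height alone.

Calculate this for each isolate within each experiment, then report the mean and its uncertainty.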